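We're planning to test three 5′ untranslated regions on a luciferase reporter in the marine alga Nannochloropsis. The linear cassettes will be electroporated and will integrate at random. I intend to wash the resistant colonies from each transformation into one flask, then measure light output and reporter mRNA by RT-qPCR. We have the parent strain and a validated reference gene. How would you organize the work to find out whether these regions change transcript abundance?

Each flask will hold many independent insertions, selected for resistance alone. In Chlamydomonas, such mixtures are often mostly non-expressers, and RT-qPCR on them can miss differences that luciferase detects. Whether that carries over to Nannochloropsis is unknown, and expressing fractions vary between labs, so count yours before washing the plates.

Read 96 random clones per cassette against the parent. If most are positive for all three, try your flasks. If any cassette gives only a minority, or the flasks differ in light but not mRNA, try enriching all three first.

To do so, screen about 160 clones each, keeping the numbers equal. Subtract parental luminescence and divide by chlorophyll fluorescence. Expand and retest the best five, mix equal cell numbers, and prepare DNase-treated RNA. Require RT-qPCR signal well clear of parental and no-reverse-transcriptase controls. Subtract reference Cq from reporter Cq, then subtract the control cassette's value to get ΔΔCq. The fold change is 2^(−ΔΔCq).

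Present enriched results as differences among the strongest clones, with each cassette's percentage of positives alongside.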